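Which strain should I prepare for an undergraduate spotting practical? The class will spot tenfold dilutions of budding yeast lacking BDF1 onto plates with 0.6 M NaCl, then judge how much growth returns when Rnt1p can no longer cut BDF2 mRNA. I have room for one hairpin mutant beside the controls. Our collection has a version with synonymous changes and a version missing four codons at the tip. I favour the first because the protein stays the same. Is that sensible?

Students scoring only the synonymous strain could underrate how much cleavage matters. That edit leaves no detectable cleavage product, but it creates a 3′ splice site that the yeast uses, and it rescues less on your plates than the deletion does. Extra decay through splicing is the likely reason, although the shortened protein might also behave differently. An unchanged protein sequence therefore does not guarantee a specific edit. Give the class the four-codon deletion, which rescues substantially, and have them spot it beside the unedited strain lacking BDF1 and a wild-type control.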